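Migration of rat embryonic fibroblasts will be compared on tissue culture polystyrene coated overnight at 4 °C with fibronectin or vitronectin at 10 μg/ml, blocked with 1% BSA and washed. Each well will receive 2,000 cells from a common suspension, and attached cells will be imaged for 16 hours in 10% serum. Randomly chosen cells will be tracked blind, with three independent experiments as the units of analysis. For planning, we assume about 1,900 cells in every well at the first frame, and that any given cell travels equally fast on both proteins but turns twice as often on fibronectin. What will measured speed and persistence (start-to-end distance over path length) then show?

Let's start with which cells we get to watch. We only track attached cells, so if the coatings captured different subsets of the suspension, we could mistake a difference between cells for an effect of the surface. But we put in 2,000 and have about 1,900 at the first frame, which is 95% on both. Even if the missing cells were entirely different on the two coatings, about 1,800 of each 1,900 would represent the same population. That remainder would need extreme behaviour to rival a twofold change in turning, so we can set selection aside.

Next we ask whether serum and secreted matrix could make the surfaces alike. They will add some protein over 16 hours, but they meet plastic that is already coated and blocked, and the cells are few. They would have to override much of the original layer to erase the contrast, and modest softening is more plausible.

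Then we look at how we measure the path. We join positions with straight lines, cutting corners, and lose more length from the cell that turns more. That would make fibronectin look appreciably slower if the frame interval approached the time between turns. With frames every several minutes and fibroblasts holding direction for roughly tens of minutes to hours, the loss should be small.

So we expect essentially equal measured speeds and lower persistence on fibronectin. The persistence score needn't halve, though. For a track containing many random turns, net displacement scales with the square root of the time between turns, while path length stays the same. Doubling the turning rate therefore gives roughly 0.7 times the vitronectin value over equal tracking durations, and a ratio closer to 1 if the tracks contain only a few turns. That difference will reflect a real response to the coatings.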